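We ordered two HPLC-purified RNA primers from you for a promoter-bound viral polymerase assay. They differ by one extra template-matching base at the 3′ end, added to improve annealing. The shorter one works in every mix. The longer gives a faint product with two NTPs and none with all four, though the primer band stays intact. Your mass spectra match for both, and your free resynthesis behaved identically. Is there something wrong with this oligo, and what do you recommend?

The oligo is very unlikely to be faulty, given the matching spectra and identical resynthesis. We recommend using the shorter primer. Our best bet is that the extra base makes the longer one seat poorly, so an NTP displaces it.

Some polymerases hold the template end rigidly, and a primer pairing beyond the base in the incoming nucleotide (+1) site fits badly despite annealing better. It may extend weakly until you add the NTP matching that base, which probably outcompetes it. This needs no de novo synthesis, although an enzyme that can initiate unprimed may also occupy the template with its own unlabelled RNA.

To check, add each missing NTP separately to the mix that works. Losing the band with just the one matching the +1 base supports this explanation. Also run no primer, the shorter primer and the longer primer, all unlabelled, with four NTPs and an alpha-32P tracer. Keep the tracer's cold counterpart near 10 µM. If the longer primer lane resembles an active no-primer lane, de novo initiation may be winning, while two blank lanes still fit direct competition. Use a 20% denaturing gel and keep the smallest products on it.

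If the longer primer instead suppresses synthesis, it may be sequestering a promoter strand or binding in an unproductive register. Load the enzyme with the 5′ promoter strand, then the template, and add primer last without heat annealing. Also check whether the extra base creates a hairpin or self-dimer, which would call for redesign.

If you need the longer primer, titrate it at 1, 3 and 10 times the current concentration. Give it 10 to 15 minutes with the two NTPs that work, then add the others. If the faint band chases upward, the primer can elongate and the problem lies at initiation. Lowering the competing NTP to 1 to 10 µM may also help.

Should you need a longer product or better gel separation, keep the working 3′ end and add a few nonpairing bases at the 5′ end. Another synthesis of the same sequence is unlikely to help.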